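Antibody capture of acetylated histone H3K56 is meant to detect new histones at a repaired DNA break. It can miss them, probably because sirtuins rapidly remove the acetyl group, and a sirtuin inhibitor brings out a transient signal. Evidence that vanishes quickly understates the activity producing it.

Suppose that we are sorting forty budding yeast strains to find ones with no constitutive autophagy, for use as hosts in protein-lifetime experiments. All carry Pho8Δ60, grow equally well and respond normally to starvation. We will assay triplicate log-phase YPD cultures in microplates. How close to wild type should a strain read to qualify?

Any cutoff assumes that a low level means low production, which fails when the product is swiftly depleted.

| Role | DNA break | Strain test |
|---|---|---|
| Signal | Acetyl mark | Activated Pho8Δ60 |
| Probable loss | Erasure | Dilution by growth |
| False verdict | No deposition | Suitable host |

No cutoff on these cultures is safe, since an autophagic strain can read as wild type while dividing, despite matched growth and a working starvation control. First arrest division with 200 mM hydroxyurea, which doesn't inhibit TORC1. Measure protein-normalized activity at zero, four and eight hours, confirm that treated wild type stays flat, and shortlist strains that remain within its replicate range.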